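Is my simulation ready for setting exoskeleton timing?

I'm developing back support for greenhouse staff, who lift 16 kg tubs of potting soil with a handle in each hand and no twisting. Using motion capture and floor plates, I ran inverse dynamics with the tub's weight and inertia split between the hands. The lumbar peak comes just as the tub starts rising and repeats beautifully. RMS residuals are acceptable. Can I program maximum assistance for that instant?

Not yet. A tub's weight passes gradually from the bench to the hands, whereas your model hands it over all at once. That tends to make the pickup peak early and the set-down peak late, and can inflate either by as much as a quarter. The same assumption enters every repetition, so repeatability proves little.

Start by finding pickup and set-down in the tub's height trace. Cut that interval into four and extract the peaks in the opening and closing quarters separately, treating both as provisional.

Then plot the vertical pelvis residual, the fictitious force that balances your model. Its RMS should be under 5% of RMS net external force, but brief spikes can slip through that test. The more telling requirement is a maximum under 5% of peak net external force.

Because you are tuning a device, you also need six-axis load cells in the handles, synchronised with the plates. Transform their readings into lab coordinates, apply them throughout the cycle, and remove the tub's mass. Not every lab finds the same discrepancy, so compare both versions before choosing your timing.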